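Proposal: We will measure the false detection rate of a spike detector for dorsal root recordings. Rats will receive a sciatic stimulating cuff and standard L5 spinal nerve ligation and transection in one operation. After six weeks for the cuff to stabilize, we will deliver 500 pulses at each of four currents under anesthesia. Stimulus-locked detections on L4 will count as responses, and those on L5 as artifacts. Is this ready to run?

Review: Your blank is a living pathway, assumed to stay disconnected throughout a long recovery. Peripheral axons tend to grow across or around an interruption, and once they do, a negative control contains real signal.

The L5 channel is that control, and the settling period gives it time to reconnect. True action potentials would be scored as errors, inflating the false detection rate. Worse, tuning the detector to reject them could teach it to discard real spikes.

The plan needs changing first. A tight suture does not reliably contain rat L5 axons, which can emerge proximal to it and join the sciatic nerve through an initially translucent strand. Some conduct by two weeks, and they reach the paw by three to four. By six, you should be prepared for most L5 root filaments to contain a responding axon.

Make the blank on the recording day. Under a dissecting microscope, examine the ventral aspect of the tie, free the stump, and divide it together with all regrowth at the first injury site. Confirm the disconnection independently of the detector being tested: after the runs, inspect raw records from centrally cut filaments, 30–50 µm thick, covering most of the L5 root during sciatic stimulation. Accept an animal's L5 data as a blank only if those filaments show no evoked action potentials.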